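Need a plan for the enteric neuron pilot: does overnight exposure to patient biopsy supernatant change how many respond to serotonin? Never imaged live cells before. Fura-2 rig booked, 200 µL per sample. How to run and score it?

Practice on spare cultures first, finding a submaximal serotonin dose (try 1 µM).

1. Incubate overnight in coded patient or control supernatant, or medium alone. Try 25 µL in 250 µL total per coverslip, allowing duplicates across three preparations.
2. Load with 2 µM Fura-2 AM for 30 minutes at 37°C, wash and rest for 20 minutes.
3. Record 340/380 pairs every second: a minute of baseline, buffer, 20 seconds of serotonin, five minutes of washout, then 50 mM KCl to identify viable neurons.
4. Subtract background before calculating ratios. Count KCl-positive neurons whose serotonin rise exceeds both five baseline standard deviations and their coverslip's buffer cutoff (mean rise + 3 SD). Supernatant might make neurons respond to buffer, raising that cutoff and hiding responders, so cap it at one value between medium-only buffer noise and clear responses. Report buffer responses above the cap separately.
5. Compare percentages with each donor as one replicate.

Aliquot supernatants at first thaw to avoid repeated freezing.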